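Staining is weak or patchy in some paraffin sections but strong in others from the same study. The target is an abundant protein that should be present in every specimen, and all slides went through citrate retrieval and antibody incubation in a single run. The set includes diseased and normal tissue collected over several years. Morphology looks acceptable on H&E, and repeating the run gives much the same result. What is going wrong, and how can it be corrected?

The likeliest cause is variable fixation between specimens. A pattern that repeats across runs points to the tissue, and over several years some samples may have spent a day in formalin and others months. Prolonged fixation masks epitopes beyond what citrate recovers, while H&E still looks fine. Underfixation also causes patchiness, typically a well-stained rim around a weak centre.

Next, consider section age, since stored slides can lose antigenicity within weeks to months while blocks keep far better. Delay before fixation is the third candidate, especially with autopsy material. Plot staining against fixation time, collection year, cutting date and postmortem interval to see which tracks it.

The quickest test is to cut fresh sections from three weak and two strong blocks, discarding the first few. Dewax in fresh xylene, then compare your citrate method with Tris-EDTA at pH 9, for 20 and 40 minutes at 95 to 98 °C. Use charged slides baked for an hour at 60 °C, because alkaline retrieval lifts sections. Include an old slide and a no-primary control, and stain neighbouring sections for a dependable marker such as vimentin.

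If recutting alone helps, storage was the problem, so stain within a week of cutting. If stronger retrieval helps, it was masking, so use the condition at which weak cases plateau without damaging strong ones for the whole set. If vimentin also stays weak in the same areas, suspect poor preservation, which retrieval cannot repair.

For stubborn cases, try pressure cooking, overnight primary incubation at 4 °C with polymer detection, or an antibody to another epitope. Exclude blocks that still fail, using a control-stain criterion applied blind to diagnosis.

Before comparing groups, check whether diseased and normal tissue were handled differently, as this can mimic a disease effect. If so, compare matched subsets or confirm by western blot on any frozen tissue.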